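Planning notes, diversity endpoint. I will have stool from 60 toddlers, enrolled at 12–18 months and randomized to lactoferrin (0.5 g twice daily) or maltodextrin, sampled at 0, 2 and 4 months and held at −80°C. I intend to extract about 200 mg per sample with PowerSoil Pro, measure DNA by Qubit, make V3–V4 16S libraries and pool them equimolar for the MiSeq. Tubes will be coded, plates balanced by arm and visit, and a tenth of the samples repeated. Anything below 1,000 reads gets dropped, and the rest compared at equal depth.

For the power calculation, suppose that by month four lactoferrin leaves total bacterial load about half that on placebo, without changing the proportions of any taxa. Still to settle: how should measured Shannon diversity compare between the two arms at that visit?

Let's follow the halving through the workflow. We start with half as many bacteria per gram, in the same proportions, so we extract roughly half as much bacterial DNA. We then amplify it, pool the libraries equimolar and compare at equal depth, which removes the information about total load. Shannon diversity depends only on proportions, and those haven't moved.

Now suppose we found a difference anyway, with balanced plates and agreeing repeats. Working backwards, we would look for something reproducible that depends on input, and reagent DNA fits. A fixed background would take about twice the share of reads in the lactoferrin arm, adding apparent taxa, and repeats could faithfully reproduce it. But how big is that share? As a rough estimate, 200 mg of stool holds billions of bacteria or more, while reagent background typically contributes hundreds to thousands of gene copies. Even allowing for extraction losses and using only an aliquot in PCR, stool template wins by orders of magnitude. We would need contaminants approaching a percent of reads to shift Shannon noticeably, and a twofold drop gets us nowhere near that. Extraction and PCR blanks are a cheap way to confirm it.

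We might also ask about the 1,000-read floor. Rarefying that low misses rare taxa and slightly lowers Shannon, but it does so equally in both arms. With ample template and equimolar pooling, we have no reason to expect more lactoferrin samples to drop out.

So we should expect the same Shannon diversity in both arms at month four, apart from sampling variation. The true effect in this scenario is zero, and no sample size gives us power to detect it. We should power the diversity endpoint on a separately chosen, meaningful Shannon difference. To detect the halving, we need 16S qPCR or a spike-in, expressed per gram of weighed stool.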